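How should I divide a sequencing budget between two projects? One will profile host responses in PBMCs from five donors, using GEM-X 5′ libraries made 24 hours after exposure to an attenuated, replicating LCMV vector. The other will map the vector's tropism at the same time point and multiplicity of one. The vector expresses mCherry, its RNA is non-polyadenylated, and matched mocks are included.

Best answer: Splitting the money presumes that the first assay is blind to the second target because it was built for something else. Assays often collect more than they are meant to, while their reports list only what someone asked them to count.

Your host libraries will also hold LCMV sequence. Despite the absent tail, oligo-dT captures it in approximately one monocyte in three, perhaps by binding within the RNA. A separate tropism experiment would buy information you already had, and would separate it from each cell's host response.

Fund one set of libraries with the supplied primer, at a minimum of 30,000 reads per cell. Extend the human reference with NP, GP, L, Z and mCherry, and run every sample against it. Check mocks, lymphocytes and empty droplets for background, then calculate positive fractions by donor and cell type. Spend the savings on more donors.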